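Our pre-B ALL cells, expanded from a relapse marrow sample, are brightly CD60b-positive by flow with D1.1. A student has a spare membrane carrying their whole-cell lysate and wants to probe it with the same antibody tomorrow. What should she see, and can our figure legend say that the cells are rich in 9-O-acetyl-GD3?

That membrane carries glycoproteins, and D1.1 binds a sugar epitope that proteins can mimic. She should see numerous bands, probably including one near 100 kDa, attributed to sialylated nucleolin, and one near 75 kDa. Enough protein O-acetylation survives electrophoresis and transfer for detection.

Sizes may vary between lines, and the D1.1 assignment is indirect, so have her immunoprecipitate nucleolin and blot it with D1.1. Because proteins may also contribute to your flow signal, write "D1.1-reactive" until you have measured the ganglioside by mass spectrometry of lipids extracted without alkali.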